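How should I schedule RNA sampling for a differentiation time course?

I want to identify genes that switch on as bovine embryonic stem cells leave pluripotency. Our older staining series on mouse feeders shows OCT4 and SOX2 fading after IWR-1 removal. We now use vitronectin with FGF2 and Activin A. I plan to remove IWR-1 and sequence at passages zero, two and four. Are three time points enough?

First confirm that your cells will differentiate at all. IWR-1 probably counters feeder WNT, and in your present system both markers can persist without it for at least four passages. You could end up sequencing only undifferentiated cells.

Reports from other labs conflict, so pilot two lines with 2.5 µM IWR-1, 3 µM CHIR99021, both or neither, plus withdrawal on feeders. Stain at each of five passages. On vitronectin, expect loss only with CHIR99021 alone. If so, use that as your trigger and schedule sampling around the decline you observe.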